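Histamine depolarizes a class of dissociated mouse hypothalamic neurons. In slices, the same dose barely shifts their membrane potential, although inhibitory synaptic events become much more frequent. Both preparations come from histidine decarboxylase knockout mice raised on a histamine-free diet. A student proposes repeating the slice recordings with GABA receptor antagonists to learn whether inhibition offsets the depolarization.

**1. When should a weak slice response prompt you to suppress the modulator's production first?**

Do so when the tissue may release enough to saturate the response before you add any.

**2. Could that be happening here?**

No. These mice lack the enzyme that makes histamine and receive none in their food, so there is no supply to suppress.

**3. How should the student proceed?**

The student should follow the original plan, applying the same dose with and without antagonists and comparing changes from each settled baseline. A restored depolarization would support opposing inhibition.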